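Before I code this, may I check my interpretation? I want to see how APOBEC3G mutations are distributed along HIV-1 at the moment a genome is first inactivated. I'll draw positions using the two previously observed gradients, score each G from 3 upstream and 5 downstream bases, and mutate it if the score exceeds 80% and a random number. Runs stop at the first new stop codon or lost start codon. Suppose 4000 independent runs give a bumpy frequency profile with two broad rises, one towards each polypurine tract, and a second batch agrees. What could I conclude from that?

APOBEC3G deaminates cytosines in single-stranded minus-strand DNA, which appears as G-to-A changes on the plus strand. Regions just upstream of each polypurine tract stay single-stranded longest, giving the twin gradients. In your simulation, a site's mutation frequency is roughly its chance of being drawn multiplied by its chance of passing the context test. The stopping rule mainly sets how many mutations accumulate per run.

Could an uneven spread of good target contexts create the rises by itself? It would need favourable sites to become steadily denser over kilobases, twice, in step with the tracts. Short motifs such as TGG occur throughout HIV-1, so their patchiness should mainly add local peaks and gaps. Their placement is also a real property of the genome that the enzyme encounters, so it belongs in the distribution you want.

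You could therefore conclude that, under your model, genomes at first inactivation collectively retain both gradients, with local hotspots shaped by sequence context. Agreement between batches shows that 4000 runs are enough to give a stable profile, and bumps that recur in both reflect the sequence and your scoring rule. Each genome will probably carry only a handful to a few tens of changes, so the pattern describes the pooled population. Since you supplied the gradients, report the profile as a prediction of how they appear at inactivation, rather than as fresh evidence that they exist.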